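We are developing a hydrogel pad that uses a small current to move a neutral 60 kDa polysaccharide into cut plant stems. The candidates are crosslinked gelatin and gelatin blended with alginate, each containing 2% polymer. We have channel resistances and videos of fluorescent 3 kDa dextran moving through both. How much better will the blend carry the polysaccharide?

The cargo is twenty times heavier than the dextran, and only one pad contains an added anionic polymer.

A front advances through diffusion and through flow in whichever pores its molecules can enter. Thus v_on ≈ μE + v_off, for equal periods with and without current. Current I, resistance R and length L give E = IR/L, so μ = (v_on − v_off)/E.

Because pore access can depend on size, define S = μ_large/μ_small for each pad. Dividing blend by gelatin gives:

ratio_large = ratio_small × S_blend/S_gelatin.

Your videos supply only the first factor. Even dilute gelatin can have S near one half, while polyacrylate can lift it to about one and a half, tripling the ratio. Support for that reversal is thin and mixed, so test alginate directly.

Run 3, 10 and 70 kDa dextrans in the stem-bathing solution, with at least three channels per gel. Plot mobility against size and use the ratio nearest your cargo's size. Keep the 3 kDa ratio only if both S values agree within error.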